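Can an antibody find anything in tissue that has spent a night in protease? In expansion microscopy, which digests and swells specimens to enlarge them, a second staining can substantially strengthen the signal. Fragments of the target or of the first antibody may remain. An assay can need much less than an intact specimen, so presumed destruction is worth testing.

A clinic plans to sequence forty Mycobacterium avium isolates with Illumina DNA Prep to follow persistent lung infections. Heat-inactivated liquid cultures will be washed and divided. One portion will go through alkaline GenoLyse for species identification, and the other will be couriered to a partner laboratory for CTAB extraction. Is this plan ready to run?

The courier and second extraction make sense only if the first treatment leaves nothing suitable. Alkali stands where the protease stood, and the double strands required for tagmentation stand for the antibody's targets. If enough remain or re-form, the clinic will be paying for DNA it already has. The two cases need not share any chemistry.

With tuberculosis cultures, GenoLyse followed by precipitation and bead clean-up can give results comparable to CTAB, for reasons not established. For M. avium this is only a prospect, so first process one well-grown, known isolate both ways. Give the GenoLyse portion ten minutes at 95°C, precipitate the cleared lysate with sodium acetate and ethanol, and clean with an equal volume of AMPure XP beads.

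Yield cannot settle the matter: tuberculosis extracts made with Xpert buffer look plentiful but fail both PCR and library preparation. Amplify an M. avium target of about 600 bp, then compare mapping and depth. If they agree, validate on weaker cultures before cancelling the courier.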